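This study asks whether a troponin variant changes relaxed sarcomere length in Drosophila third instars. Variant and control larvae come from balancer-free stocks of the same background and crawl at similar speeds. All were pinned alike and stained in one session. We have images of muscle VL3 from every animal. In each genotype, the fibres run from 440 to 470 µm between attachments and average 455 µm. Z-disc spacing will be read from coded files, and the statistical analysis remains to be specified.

Fibre lengths in the same muscle already share a narrow range and mean. Growth lengthens sarcomeres, so genotypes of unequal size would need a common fibre-length window. Here the bias, slope multiplied by the difference in mean fibre length, is essentially zero. Neither shortening from Tubby nor lengthening from inactivity is indicated.

We will therefore keep every fibre, average per larva and compare genotypes with Welch's t-test, reporting the difference and its 95% confidence interval. Because evidence for the size relationship varies among labs, we will plot the two lengths so readers can check it.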